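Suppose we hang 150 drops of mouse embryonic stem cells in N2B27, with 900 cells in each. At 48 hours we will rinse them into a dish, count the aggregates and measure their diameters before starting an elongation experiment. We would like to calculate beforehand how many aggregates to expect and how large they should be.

Most people would start by predicting 150 aggregates, each founded by 900 cells. That works in serum with LIF. In N2B27, however, these cells form several unequal aggregates in each drop, so the calculation has to follow the cells from drop to dish.

First, let D be the number of drops and k the mean number of aggregates per drop. There are D × k aggregates before harvest. Estimate k by photographing about ten intact drops at 48 hours, counting and measuring the aggregates in each.

Second, if rinsing recovers a fraction f, the expected yield is D × k × f. This step assumes that none fuse. Taking k = 3 and f = 0.8 purely for illustration gives 360 aggregates.

Third, the N cells in a drop are shared among its aggregates, and some may join none. The average founding number is therefore at most N/k, or 300 here.

Fourth, assume equal spheres with the same combined volume as a single aggregate. Each has 1/k of that volume. Since volume goes as diameter cubed, each diameter is multiplied by k^(-1/3), about 0.69 here. Real aggregates are unequal, so report the whole size distribution alongside the counts per drop.

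Finally, the pooled count includes only objects above your debris cutoff. Set it low enough to retain small aggregates, or the sample will look larger and more even than it is. A count far below D × k × f suggests loss, fusion or too high a cutoff.

Every prediction depends on k, so the best bet is a vessel in which it equals one. Non-adherent, round-bottomed 96-well plates provide that in N2B27, although they are not proven better than drops under matched conditions. For this elongation experiment, seed about 300 cells in each of 150 wells, keep the aggregates apart, measure their diameters and apply CHIR99021 from 48 to 72 hours.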